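A pellet of vesicles spun from an infected cell culture often contains virus particles as well. Once the pellet is dissolved, all its RNA looks like vesicle cargo. To learn what the vesicles themselves carry, the accompanying RNA must be removed while the two kinds of particle are still distinct.

Images can merge things just as tubes do. Two kinds of membrane pit, caveolae and clathrin-coated pits, often sit so close that a protein on one appears to be on the other. Marking both lets the observer check caveolae that stand alone. In each field, unresolved neighbours swell the apparent contents of the target.

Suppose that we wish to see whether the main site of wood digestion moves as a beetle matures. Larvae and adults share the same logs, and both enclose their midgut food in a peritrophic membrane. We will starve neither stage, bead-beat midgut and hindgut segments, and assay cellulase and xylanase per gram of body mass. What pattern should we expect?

Each homogenate unites two compartments. Luminal enzyme is the true cargo, while wall enzyme comes along like the viral RNA or the protein on the next pit. Expect this to favour the midgut. In one wood-feeding beetle, only around 20% of midgut activity lies with the food, whereas most hindgut activity does, and the contents alone appear to put the hindgut ahead. Whether both life stages divide their enzymes this way is unknown. Both might seem to rely on the midgut, or a change in the wall might pass for a relocation of digestion.

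The comparison needs luminal contents assayed apart from the wall at each stage. As with the vesicles, separation must precede lysis, though here dissection is enough. Open each segment lengthwise, including the peritrophic membrane, in about 100 µL of cold buffer at its own pH. Collect all fluid and wood without scraping. Disrupt and centrifuge each fraction, then treat the washed pellet with mild detergent for 10 minutes on ice. Sum both extracts and both hindgut compartments, and compare the stages on luminal activity.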